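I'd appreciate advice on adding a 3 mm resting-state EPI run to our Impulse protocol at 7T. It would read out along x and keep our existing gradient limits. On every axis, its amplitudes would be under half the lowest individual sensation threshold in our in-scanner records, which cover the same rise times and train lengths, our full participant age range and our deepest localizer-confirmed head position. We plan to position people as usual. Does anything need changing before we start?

Nothing needs changing, and you can keep your limits.

Trouble arises on the Impulse when a left-right limit rests on bench tests or simulations. Both overestimate how much x gradient people can take before feeling it in the nose and forehead. At a 300 µs rise time, the scanner threshold is about 40% below the bench figure, so an apparently generous margin can vanish.

Your comparison already uses thresholds from the scanner, with the right waveforms, ages and head position. You are also comparing against the most sensitive individual, which is more conservative than using the median, and staying under half of that value. Whatever causes the bench discrepancy, it doesn't enter your calculation, and there is no reason to apply a further 40% reduction.

Nor would moving heads 2 cm footward help you. That is for protocols held back by x stimulation, and you would lose lower-brain resolution to gain headroom you won't use.

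Position participants normally, leave the usual stimulation monitoring on, and add the run as written.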